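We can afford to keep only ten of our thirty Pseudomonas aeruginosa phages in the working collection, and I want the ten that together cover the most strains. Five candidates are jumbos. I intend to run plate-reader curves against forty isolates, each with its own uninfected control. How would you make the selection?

The usual ranking uses the virulence index, which ends at the control's plateau and so undervalues those jumbos that lyse afterward. You could lose a broadly active candidate.

Instead, divide infected by uninfected curve area across 24 hours, taking under 0.8 as a practical cutoff. Log speed separately, as the moment the cumulative ratio first passes below that value. Check dilution spots for single plaques on 0.5% top agar, or 0.3% for jumbos. Liquid-only hits might reflect lysate components or induced prophages, so flag them as unconfirmed. Then choose the ten with the widest combined coverage, favoring confirmed hosts.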